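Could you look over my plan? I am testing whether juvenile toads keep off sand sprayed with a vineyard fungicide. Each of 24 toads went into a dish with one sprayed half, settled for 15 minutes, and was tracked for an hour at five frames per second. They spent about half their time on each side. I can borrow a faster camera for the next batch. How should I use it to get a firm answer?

Keep your camera and record for about 24 hours, with infrared light at night. Toads may sit still at first and choose resting places much later, so an hour can give roughly 50% even for a clearly avoided product. Extra frames only describe that same hour. Score one position every 15 minutes, omit those near the midline, and calculate each toad's percentage on sprayed sand. Compare these with 50% using a Wilcoxon signed-rank test. Report your existing result as inconclusive, since its confidence interval places no limit on later avoidance.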